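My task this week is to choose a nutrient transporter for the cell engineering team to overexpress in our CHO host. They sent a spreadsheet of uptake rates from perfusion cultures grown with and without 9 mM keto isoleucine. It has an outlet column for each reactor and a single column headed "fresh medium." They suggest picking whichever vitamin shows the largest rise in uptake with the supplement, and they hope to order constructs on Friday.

That single inlet column is serving two different media. Keto isoleucine can strip out roughly half the riboflavin before feeding, which would look like increased uptake and nominate the wrong transporter. Thiamine, adducts notwithstanding, barely moves. That magnitude is too uncertain to correct by, so I will have both media remade, held as usual, and assayed against labeled riboflavin. Then I will recompute perfusion rate × (each medium's inlet − its outlet)/viable density, deducting cell-free loss under reactor conditions. If the inlets differ, the constructs wait for a comparison with riboflavin equalized.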